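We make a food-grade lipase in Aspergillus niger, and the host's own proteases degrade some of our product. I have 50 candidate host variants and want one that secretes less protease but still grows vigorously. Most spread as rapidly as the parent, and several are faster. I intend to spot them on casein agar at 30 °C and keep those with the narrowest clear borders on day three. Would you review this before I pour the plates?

Your rule could reward variants that merely overrun their own clearing. A vigorous colony may show no border despite ample secretion, and moving the reading forward may leave too little digestion to see.

Add a week of refrigeration before judging them. If cold stops the mycelium, protease already in the agar can continue outward and expose those false negatives.

Inoculate roughly 1,000 conidia onto replicate plates matched for depth and nitrogen source, without nitrate. After three days at 30 °C, outline and photograph the colonies, then store them bagged at 4 °C for seven days. Flood with 0.4 M trichloroacetic acid to precipitate the remaining casein. Record the colony and clearing diameters, and halve their difference to obtain border width.

This timing comes from A. oryzae, so try it first on the parent and your fastest variants. Look for stationary edges, clearing beyond the parent, and none on sterile plates. Reduce growth time if space runs short, then apply one schedule throughout. Continued spreading in the cold rules out this approach.

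Even a borderless variant may make protease, so test the finalists' supernatants under production conditions.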